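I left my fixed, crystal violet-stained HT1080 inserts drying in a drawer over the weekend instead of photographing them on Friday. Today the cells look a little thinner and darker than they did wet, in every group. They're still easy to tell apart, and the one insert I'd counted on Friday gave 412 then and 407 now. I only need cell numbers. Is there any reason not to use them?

No, go ahead and use them. Air drying is a routine step after crystal violet staining, and fixed, stained membranes keep for weeks or longer when dry and dark. The cells look thinner and darker because they shrink as they lose water, concentrating the dye in a smaller area. That does not change how many there are, and 412 versus 407 is a difference of about 1%, well within ordinary recounting error.

Photograph them all dry, with the same magnification, lighting and field positions, and use today's 407 for that insert so that every count is made under the same conditions. If you count automatically, check the threshold and minimum particle size on a couple of images, since settings chosen for wet cells may miss the smallest dry ones. Then return the inserts to the drawer in a labeled, covered plate until the analysis is finished, in case you want another picture.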